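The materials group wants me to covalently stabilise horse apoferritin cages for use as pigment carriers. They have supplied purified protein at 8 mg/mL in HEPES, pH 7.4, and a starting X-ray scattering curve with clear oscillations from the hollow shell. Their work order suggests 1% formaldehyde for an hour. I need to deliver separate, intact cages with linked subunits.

Linkage alone will not tell me whether I have succeeded, because clumped cages would also give heavy bands on a gel. The suggested dose belongs to cell fixation. With isolated proteins it can cause aggregation and loss of order inside 10 minutes.

I will use BS³ instead, since 1-10 mM ordinarily has almost no effect on scattering over an hour. I will make it fresh, add it to 1 mM and withdraw portions at 10, 30 and 60 minutes, quenching each with 50 mM Tris at pH 8. An untreated portion will sit alongside them.

After subtracting matched blanks, I will reject any condition that blurs the shell oscillations or lifts the curve below about 0.5 nm⁻¹. Among the rest, I want the shortest treatment giving adequate linkage on a denaturing gel. If the group insists on formaldehyde, I will offer 0.1% for 10-20 minutes, stopped with 500 mM Tris, because even that dose causes changes later.

These conditions rest on only a few proteins, so my own overlay must decide. Pigment loading will need a separate test.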